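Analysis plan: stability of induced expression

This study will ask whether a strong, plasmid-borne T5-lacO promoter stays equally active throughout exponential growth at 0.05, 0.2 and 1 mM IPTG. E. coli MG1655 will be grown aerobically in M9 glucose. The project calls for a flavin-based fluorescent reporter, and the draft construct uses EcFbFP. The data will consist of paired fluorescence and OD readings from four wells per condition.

The construct will be revised to carry iLOV. Under these conditions, EcFbFP yields a continuously decreasing fluorescence/OD even though YFP yields a nearly constant one, so a fitted slope would wrongly suggest fading induction. The decrease is milder in glucose than in glycerol but still occurs. Substituting iLOV removes it.

A YFP strain matched for promoter, vector and host will serve as the reference. The two reporter strains and a nonexpressing strain will share one well-aerated plate, with four wells each per IPTG concentration. The iLOV channel will use 450 nm excitation and 495 nm emission.

The outcome will be S = (F/OD of reporter cells) − (F/OD of nonexpressing cells), where F is fluorescence in the relevant channel. Trends in S will be compared over the exponential window of OD 0.4 to 0.8.

At each concentration, activity will be reported as stable if both reporters are level, and as changing if they move together. Any concentration at which they conflict will be decided by an mRNA time course.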